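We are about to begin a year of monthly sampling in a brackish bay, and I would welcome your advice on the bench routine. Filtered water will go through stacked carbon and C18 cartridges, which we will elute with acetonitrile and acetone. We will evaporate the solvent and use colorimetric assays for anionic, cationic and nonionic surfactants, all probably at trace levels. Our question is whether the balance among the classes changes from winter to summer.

The usual economy is to evaporate both eluates in one vial, but this is known to reduce all three readings in an estuarine water, sometimes until cationics cannot be detected. Should your bay share that behaviour, an apparent winter absence could come from the preparation.

Evaporate the carbon and C18 eluates individually, and take each up in about 4 mL of water. Measure all three classes in both, subtract their blanks, and total the amounts by class, treating cationics as minima when anionics are present. Use this two-vial routine from the first month onward.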